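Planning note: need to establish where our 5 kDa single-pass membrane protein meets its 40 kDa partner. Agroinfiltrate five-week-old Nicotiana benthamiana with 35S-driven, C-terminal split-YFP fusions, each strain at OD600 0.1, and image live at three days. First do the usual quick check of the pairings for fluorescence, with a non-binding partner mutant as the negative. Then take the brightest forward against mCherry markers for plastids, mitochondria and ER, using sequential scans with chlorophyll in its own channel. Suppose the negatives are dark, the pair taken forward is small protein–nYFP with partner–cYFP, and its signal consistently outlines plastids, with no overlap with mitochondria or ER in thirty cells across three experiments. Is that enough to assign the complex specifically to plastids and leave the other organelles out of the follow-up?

The plastid outline itself looks believable. Sequential scans with a separate chlorophyll channel make autofluorescence unlikely, and thirty cells across three experiments make chance unlikely. The dark mutant, provided it accumulates, argues against YFP assembly alone driving the signal.

What about expression? Too little hides minor sites, while too much spills protein into the wrong membranes. OD600 0.1 is modest, and although 35S is strong, a clean rim with no ER signal doesn't look like indiscriminate overflow.

But to drop the other organelles, I need to know that this pair could have lit up there. The nYFP fragment is typically about 18 kDa, over three times the size of my small protein. In a protein of roughly 45 residues, the membrane span and its short flanks probably carry nearly all the targeting information. If it is tail-anchored, a C-terminal fusion means that the anchor is no longer at the tail, which could change where it goes. Plastid, mitochondrial and ER targeting can depend on small differences in just this region.

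Topology matters too, because both YFP halves must face the same compartment. A complex elsewhere with its C termini on opposite sides would be dark. Picking the brightest pair helps detection, but may select the construct that concentrates in one membrane or has the best geometry there. Replication and the mutant control share that bias, and swapping the halves still leaves both tags C-terminal.

I haven't shown mistargeting, but I'm fairly confident this is not enough for a plastid-specific assignment. I'll record that these fusions associate at the plastid periphery, and keep mitochondria and ER in the follow-up until I have imaged the small protein tagged at its N terminus against the same markers, both alone as a full fluorescent fusion and in the split pairing.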